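In some calcium-gelled alginate implants of granulosa and theca cells, plasma estradiol falls from about day 40–60 through day 90, whereas it holds steady when the same design is gelled with strontium. This happens with poly-L-ornithine-coated capsules of same-strain cells in the omentum of ovariectomized rats. Estradiol remains above untreated levels, progesterone stays steady, and FSH and LH stay suppressed. Bone, uterus and body composition still benefit at day 90. Retrieved capsules look intact, with mostly live cells and little fibrosis. If you rely on those reassuring signs, you will miss the fall. If you assume that the cells inevitably wear out or luteinize, you will overlook a remedy in the gel.

In these capsules, the fall depends on which ion crosslinks the alginate. Calcification is the likely explanation, since calcium-gelled implants look calcified by day 90 and strontium-gelled ones do not. The ion could instead act through gel stiffness or directly on the cells, and luteinization is not ruled out. Strontium helps these capsules whichever explanation is right.

Results differ between labs for unknown reasons. Calcium-gelled beads without poly-L-ornithine, injected under the skin in hyaluronic acid, can keep estradiol fluctuating near ovary-intact levels through week 12. With other designs, sites or species, allow for either outcome, and by default check your own implants before changing the gel.

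Measure estradiol and progesterone weekly through day 90, alongside empty-capsule and ovary-intact controls, and inspect retrieved implants for mineral. If estradiol holds apart from weekly fluctuation, the gel needs no change for that period. If estradiol alone falls over several weeks, suspect the gel first, even without visible mineral, and compare strontium-gelled implants with otherwise identical calcium-gelled ones.

Strontium is a remedy supported by one direct comparison, not a requirement for sustained output. To prevent the fall in affected coated omental capsules, crosslink the 1.5% (w/v) alginate with strontium chloride instead of calcium chloride. You will need to work out the salt concentration and gelling time. The swap keeps estradiol steady for 90 days, with no apparent change in progesterone, FSH or LH. Its safety, its effects on bone and uterus, and its performance beyond 90 days are unproven. Strontium itself can act on bone, so include empty strontium-gelled capsules if you measure bone.

If progesterone also drifts, or estradiol falls with both ions, investigate cell loss, oxygen supply and luteinization. Otherwise, keep calcium where estradiol holds, and switch to strontium where it prevents the fall.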